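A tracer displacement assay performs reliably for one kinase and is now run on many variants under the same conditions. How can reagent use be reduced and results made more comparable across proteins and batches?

I'd measure the tracer Kd for each variant, then use it to set the concentrations and convert IC50s to Ki values. Mutations can change tracer affinity, so identical conditions can waste reagent on some variants and make others look falsely resistant or sensitive.

Run a twelve-point, twofold tracer titration with and without excess unlabeled competitor, at two or three protein concentrations. Choose tracer near or just below Kd and the least protein that gives Z′ above 0.5, often 1 to 5 nM for TR-FRET. Then calculate Ki = IC50/(1 + [tracer]/Kd). This assumes equilibrium and little depletion, so check that readings at one and two hours agree, and treat IC50s near the protein concentration as upper limits.

With many variants, grouping them into two or three tracer concentrations is easier and nearly as good. Those that barely bind need another tracer or an activity assay.

For further savings, move to 10 to 15 µL in low-volume 384-well plates, sealed against evaporation. If you mainly need rankings, screen at two or three inhibitor concentrations and reserve full curves for the differences.

Across batches, put wild type, a reference inhibitor and each variant's own high and low controls on every plate, and report Ki as a fold change from wild type. Use single-use protein aliquots, and test each new protein or tracer lot beside the old one before it runs out.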